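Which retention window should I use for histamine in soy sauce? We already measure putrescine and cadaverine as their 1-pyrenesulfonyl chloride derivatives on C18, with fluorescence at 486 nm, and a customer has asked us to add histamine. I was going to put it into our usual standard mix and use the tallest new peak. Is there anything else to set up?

Inject labelled histamine on its own, and give it a window for every peak it produces. It can yield three well spaced, doubly labelled products, although your diamines yield one apiece. Reports are sparse, so check your full gradient against a reagent blank for excimer peaks that grow with concentration. Add their areas in both standards and sauces, since using only the tallest wastes signal and assumes its share is constant. Look especially just after cadaverine, where your mix could conceal one and inflate the cadaverine result. Get that pair to a resolution of at least 1.5.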